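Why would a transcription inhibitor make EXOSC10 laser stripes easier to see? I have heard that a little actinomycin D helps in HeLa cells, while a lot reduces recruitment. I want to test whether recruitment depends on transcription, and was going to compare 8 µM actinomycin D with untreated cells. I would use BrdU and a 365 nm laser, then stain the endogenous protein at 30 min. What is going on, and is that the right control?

The two doses do different things. In untreated HeLa cells, EXOSC10 is so strongly nucleolar that stripes are difficult to image, and your proposed control may give you little to score. At 40 nM for 1 h, actinomycin D preferentially inhibits RNA polymerase I, EXOSC10 moves out into the nucleoplasm, and the stripes become more pronounced. At 8 µM it also inhibits polymerase II, which impairs recruitment, so fewer damage stripes contain EXOSC10 than at the low dose.

The low dose probably helps by freeing the protein from nucleoli. That explanation is not settled, as the drug might also promote recruitment, perhaps through extra damage along the track. You therefore cannot read the untreated level of recruitment from pretreated cells.

I would run it as follows.

1. Start with two BrdU-sensitized dishes, given vehicle or 40 nM actinomycin D for 1 h. Irradiate, fix 30 min later, and record EXOSC10 and γH2AX under identical conditions, including cells the laser missed.
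2. Adopt the low dose if it improves stripes without increasing γH2AX, unless vehicle stripes are already clear on your microscope. Try going lower if γH2AX climbs or the freed protein fails to form stripes. Edge upwards only if it has not left the nucleoli, since even 40 nM may touch polymerase II.
3. For the main experiment, give controls 40 nM plus vehicle for 1 h before irradiation, and give test cells 8 µM for 1 h.
4. Add a group with 10 µM triptolide for the last 30 min, as a second way to inhibit polymerase II. Give it the hour at 40 nM too, so that it matches the control.
5. Irradiate and stain as before, then score the percentage of γH2AX stripes positive for EXOSC10 in 20–30 cells per preparation.

A drop with both strong treatments supports transcription dependence. Keep your 8 µM group, and plan on 40 nM cells as its control.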